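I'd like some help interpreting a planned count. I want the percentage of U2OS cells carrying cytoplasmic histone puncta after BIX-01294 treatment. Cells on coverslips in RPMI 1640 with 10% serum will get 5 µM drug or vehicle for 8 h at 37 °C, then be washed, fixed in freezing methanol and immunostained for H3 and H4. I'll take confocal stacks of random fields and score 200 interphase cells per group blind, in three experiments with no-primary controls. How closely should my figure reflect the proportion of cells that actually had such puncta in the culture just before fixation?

Your readout responds to accessible histone epitopes that remain concentrated in one spot after washing and fixation. Cold methanol precipitates proteins rapidly and retains chromatin well. It can extract soluble histone and distort vesicles, so faint puncta may be missed, but it is unlikely to remove substantial chromatin fragments or create them from intact nuclei.

Other things could give the same signal, including adherent dead-cell debris and antibody binding to drug-swollen vesicles. Your stacks should separate surface debris and nuclear lobes from cytoplasmic objects. No-primary controls only test the secondary antibody and autofluorescence, but coincident H3 and H4 staining would make primary cross-reactivity unlikely. If there were no real puncta, you should see bright nuclei and largely empty cytoplasm in both groups, with occasional specks or micronuclei.

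The wash could also hide positives by removing dying cells. That loss would have to be large and selective to matter. As a rough illustration, if 30% were positive and you lost 5% of all cells, every one positive, you would count about 26%. U2OS cells adhere firmly, and I would expect most to remain attached after eight hours at this dose. Comparing cell density before and after washing would reveal an exception.

Your figure should therefore closely reflect the proportion of attached interphase cells with resolvable puncta just before fixation, perhaps slightly underestimating it. Near 30%, sampling uncertainty is roughly six percentage points either way per 200 cells, or four across 600, before variation between experiments.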